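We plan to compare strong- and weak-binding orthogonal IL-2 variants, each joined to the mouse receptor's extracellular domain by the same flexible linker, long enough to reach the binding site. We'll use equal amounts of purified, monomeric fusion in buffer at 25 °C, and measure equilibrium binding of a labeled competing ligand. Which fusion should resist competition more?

Predicting a tethered ligand's behavior from its free form calls for some care. In living regulatory T cells, the stronger IL-2 can make the poorer signaling fusion, perhaps because early engagement leads the cell to internalize and destroy the receptor.

Any such loss needs cellular machinery, and your assay contains only a fixed amount of purified protein. You are measuring occupancy, which is what affinity and local concentration do predict.

With the same linker and binding geometry, expect the stronger variant to occupy its site more fully and require more competitor to displace it. Go ahead with your usual competitor titration, and read greater resistance as tighter binding by the attached ligand.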